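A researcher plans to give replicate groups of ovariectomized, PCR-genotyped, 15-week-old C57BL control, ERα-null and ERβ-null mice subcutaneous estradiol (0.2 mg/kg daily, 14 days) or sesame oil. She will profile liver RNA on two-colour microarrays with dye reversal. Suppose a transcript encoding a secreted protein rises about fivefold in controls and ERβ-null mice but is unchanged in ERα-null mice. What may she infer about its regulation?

The obvious reading is that estradiol raises this transcript through ERα and does not need ERβ, because the response disappears with the first receptor and survives intact without the second.

That would be undermined if the knockouts failed to separate the two activities. Some ERα-null lines retain a truncated receptor with partial function, for example. However, residual ERα would tend to preserve induction, and here induction is gone. Likewise, if the ERβ-null mice had lost ERα responsiveness, their induction would be reduced, yet it matches the fivefold rise in controls. Residual ERβ is an unlikely explanation too, since the ERα-null mice have an intact ERβ gene and still fail to respond. The pattern also fits ERα being the predominant estrogen receptor in liver.

Fourteen days of systemic treatment cannot distinguish direct transcriptional control from an indirect route, such as altered pituitary signalling, but the receptor assignment holds. She may infer that estradiol's induction of this liver transcript requires ERα and that ERβ is dispensable.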